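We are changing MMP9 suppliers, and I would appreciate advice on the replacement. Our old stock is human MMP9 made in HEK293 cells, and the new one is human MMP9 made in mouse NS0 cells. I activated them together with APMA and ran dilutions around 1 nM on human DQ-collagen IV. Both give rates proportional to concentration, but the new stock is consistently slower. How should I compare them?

Compare the initial collagen slopes directly, using (sample slope − blank slope) / enzyme concentration, and divide the new stock's value by the old one's.

This substrate can mislead when the enzyme itself is mouse MMP9, which, on limited evidence, leaves human collagen IV apparently uncut at 1 nM despite being active. Both of your enzymes are human, however, and production in mouse cells does not change that. Report the ratio with its replicate variation, conclude that the new preparation is less active in this assay, and adjust its working concentration accordingly.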